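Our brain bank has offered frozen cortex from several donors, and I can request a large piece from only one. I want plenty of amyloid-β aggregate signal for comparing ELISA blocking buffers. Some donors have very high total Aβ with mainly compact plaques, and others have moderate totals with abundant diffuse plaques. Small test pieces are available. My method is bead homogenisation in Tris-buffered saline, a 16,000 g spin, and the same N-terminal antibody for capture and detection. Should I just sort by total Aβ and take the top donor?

Use the test pieces first, and include the donors with diffuse plaques. Total Aβ counts dense cores that you will mostly discard with the pellet. Loose deposits probably disperse during homogenisation into pieces too small to sediment at 16,000 g. A donor with a moderate total could therefore supply your best extract, yet fall behind after 100,000 g removes those pieces.

That reasoning comes from limited mouse evidence, and the mechanism is unproven. Human plaques may behave differently, particularly because their Aβ is often truncated at the N-terminus and may escape your antibody. Here is how to find out.

1. Settle the preparation before comparing donors. For example, homogenise at 1:5 in Tris-buffered saline with fixed bead settings, then spin for one hour at 16,000 g and 4 °C. Published rankings help only if buffer, spin and antibodies are comparable.
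2. Shortlist by plaque compactness and spin together. Abundant diffuse deposits are promising for your protocol. If you need material that stays soluble at 100,000 g, give the compact-plaque donors more consideration.
3. Divide each test supernatant and ultracentrifuge one portion at 100,000 g. Measure both portions in dilution series to obtain C16 and C100. The fraction that sediments is 1 − C100/C16.
4. For equal tissue masses, score each donor as supernatant volume times the dilution factor giving your desired signal. Request the highest scorer.
5. If much of the signal sediments, keep the bulk extract mixed while dispensing, and do not clarify it again. Reproduce the pilot homogenisation, confirm that early and late aliquots match, and compare fresh with thawed material. Test prolonged storage separately.

Any new antibody calls for a fresh check on the extract itself, since staining of sections may not predict binding there. When you write this up, state the spin force, because a high reading at 16,000 g does not establish that the donor had many small oligomers.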